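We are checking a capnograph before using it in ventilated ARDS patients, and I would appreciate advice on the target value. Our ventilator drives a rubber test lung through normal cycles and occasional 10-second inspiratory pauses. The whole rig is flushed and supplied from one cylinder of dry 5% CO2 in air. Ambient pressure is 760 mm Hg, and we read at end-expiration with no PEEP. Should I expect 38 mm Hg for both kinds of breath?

Use 0.05 × 760 = 38 mm Hg for both. In patients, a 10-second hold with a 4-second exhalation lifts the reading from well below arterial PCO2 to slightly above it, probably because blood keeps supplying CO2 and unevenly ventilated regions mix and empty. Ordinary and post-pause breaths then need different expectations. Your rig contains the same mixture everywhere, so a pause has nothing to add or even out. Compare both readings with 38, using the manufacturer's tolerance, and investigate any discrepancy as an equipment or setup problem.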